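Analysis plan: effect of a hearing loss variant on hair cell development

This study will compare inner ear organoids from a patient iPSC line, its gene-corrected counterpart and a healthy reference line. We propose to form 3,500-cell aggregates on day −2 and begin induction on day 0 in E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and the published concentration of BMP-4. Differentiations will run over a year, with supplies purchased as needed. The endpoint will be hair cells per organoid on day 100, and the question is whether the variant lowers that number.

Hair cell counts arise in two stages. Day 0 BMP-4 first determines how well an aggregate forms otic tissue, and hair cells later develop within that tissue. A low count can therefore reflect either the variant or an unsuitable dose. Several healthy lines can share a dose from one lot, but the dose reportedly moves up to sixteenfold with lot or supplier, by a mechanism not yet established. Using a published concentration with successive purchases could thus hide or mimic a genetic effect.

1. We will secure a single lot for the year, handle all aliquots alike, and differentiate the lines side by side.
2. Before the main comparison, each line will receive 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL.
3. On day 3, while the outer epithelium is still visible, we will measure its thickness at three locations on about ten aggregates per dose and calculate the mean. The layer thins with increasing BMP-4, and the dose giving about 36 ± 6 µm in the reference line will be our initial candidate.
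4. That target is known for healthy lines under these culture conditions, and results are not uniform across labs. We will therefore check it in the reference line and treat it only as a starting point for the patient pair. All doses will continue to day 21, when we will score the fraction of aggregates with vesicles expressing CDH1, TFAP2A and SOX10.
5. Staining will determine the dose. If the patient and corrected lines share a best dose, both will receive it. Otherwise, we will run both lines at both doses and report the difference in induction, which could itself be an effect of the variant.
6. Any unavoidable replacement lot will be titrated in the same way before use.

We will estimate the variant's effect by comparing patient and corrected hair cell counts at matched lot and dose, with independent differentiations as the replicates.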